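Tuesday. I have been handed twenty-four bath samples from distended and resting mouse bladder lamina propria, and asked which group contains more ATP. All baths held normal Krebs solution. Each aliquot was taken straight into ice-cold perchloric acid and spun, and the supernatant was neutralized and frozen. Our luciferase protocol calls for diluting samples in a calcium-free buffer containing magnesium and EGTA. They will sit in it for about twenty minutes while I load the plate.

That diluent makes me pause. When the soluble nucleotidases from this tissue are active, chelating calcium while keeping magnesium can accelerate ATP breakdown and stop ADP breakdown, leaving ADP to pile up. I would never predict that from NTPDase1, which works with either ion. Not every lab sees the same behavior, so with native bath fluid I would check by following ATP and ADP as separate substrates in each buffer.

But these aliquots went straight into perchloric acid. The proteins were denatured and spun out before they ever met EGTA, so there is no hydrolysis left for the diluent to speed up or block. While the enzymes were active, both groups had the same normal ions. The ordinary assay will answer the question, and this is how I will run it.

1. I will thaw the extracts on ice, spin down any remaining precipitate, and confirm that the pH is near neutral, since luciferase works poorly in acid.
2. I will prepare blanks and ATP standards in Krebs solution carried through the same extraction, because salts affect light output.
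3. I will dilute samples and standards identically in the usual magnesium and EGTA buffer, and load duplicates with the two groups interspersed.
4. I will inject the luciferase reagent and read each well after the same delay. Anything above the standard range gets diluted and read again.
5. I will subtract the blank, convert light to concentration with the standard curve, and correct for any dilution the standards did not share. Multiplying by bath volume and dividing by tissue mass gives ATP per milligram.
6. I will average the duplicates and compare the groups, counting each bladder once.

I can report the values as ATP present in the bath at sampling. The protocol stays as written, and I will book the luminometer for this afternoon.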